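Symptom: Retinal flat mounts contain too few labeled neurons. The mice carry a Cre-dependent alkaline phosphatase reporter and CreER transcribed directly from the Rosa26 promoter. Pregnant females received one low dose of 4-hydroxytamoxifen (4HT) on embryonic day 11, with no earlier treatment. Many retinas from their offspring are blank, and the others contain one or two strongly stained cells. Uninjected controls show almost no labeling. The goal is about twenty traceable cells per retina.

Likely cause: The 4HT dose is too low.

Blank retinas call for a different remedy when CreER depends on rtTA and a Tet-responsive promoter. That promoter can become uninducible if it sits idle in early development, probably through epigenetic silencing, and more 4HT will not rescue it. With both components at Rosa26, such mice need doxycycline beginning at E2–E4. Here, the Rosa26 promoter drives CreER directly. There is no Tet element to keep inducible, so doxycycline would do nothing useful.

Remedy: Run an ordinary dose titration.

1. Prepare fresh 4HT, and confirm that the animals carry both alleles.
2. Keep the injection at E11 and raise the dose in steps, within the limits approved for pregnant females.
3. Retain uninjected controls, since constitutive CreER can recombine a sensitive reporter without any drug.
4. Count cells in several litters per dose, and choose the dose that gives the most retinas with separate arbors.

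Repeat the titration if you change reporters, because their sensitivities can differ enormously.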